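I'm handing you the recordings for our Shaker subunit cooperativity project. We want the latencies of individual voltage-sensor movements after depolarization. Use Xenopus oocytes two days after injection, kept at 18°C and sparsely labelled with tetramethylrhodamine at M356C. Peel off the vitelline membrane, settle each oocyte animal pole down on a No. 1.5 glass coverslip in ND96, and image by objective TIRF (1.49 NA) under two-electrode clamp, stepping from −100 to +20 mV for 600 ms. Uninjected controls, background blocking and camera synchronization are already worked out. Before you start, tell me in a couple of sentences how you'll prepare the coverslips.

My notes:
My reflex is to clean the glass hard and use it bare, since single rhodamines need a dark background and a peeled oocyte sticks well. Autofluorescence is largely handled by the pigmented pole and the existing controls. Microvilli will hold some channels beyond the evanescent field, but that mainly costs me spots, which I can tolerate.

The glass is also an insulator, though, and every channel I can see will face it. Current charging that membrane has to travel sideways through the thin film of ND96 under the cell. The two electrodes control the interior relative to the bath, so the clamp record could look excellent while the imaged membrane lags behind.

Would the lag be large enough to matter? Saline at about 70 ohm centimetres in a 20 nm gap gives roughly 35 megohms per square. With a contact radius of 200 µm and a few microfarads per square centimetre of folded membrane, I estimate charging times around five to ten milliseconds, and longer wherever adhesion is tighter. A 600 ms step would probably reach its final voltage, but Shaker sensors move within milliseconds at +20 mV. Their latencies could mostly reflect position under the oocyte, and a delay shared by four subunits could masquerade as cooperativity. Camera synchronization cannot correct that.

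Polylysine would tighten the contact and make matters worse. A thick gel would conduct well but lift the membrane out of TIRF range. I need a water-rich spacer that prevents sealing while sacrificing only some brightness. I am fairly sure bare glass is a real risk, although its size depends on a gap I haven't measured.

My reply will be that I'll coat cleaned coverslips with low-fluorescence agarose, roughly 50 to 100 nm thick when hydrated in ND96, to keep a conducting path beneath the oocyte. Before collecting latencies, I'll check on a densely labelled oocyte that fluorescence at the centre of the footprint responds as quickly as at its edge.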